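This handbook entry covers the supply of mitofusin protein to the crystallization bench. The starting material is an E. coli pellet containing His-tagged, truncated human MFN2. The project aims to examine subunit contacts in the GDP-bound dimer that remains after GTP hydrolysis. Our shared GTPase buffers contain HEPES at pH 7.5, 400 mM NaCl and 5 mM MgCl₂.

Use the shared buffers. MFN2 purified in them retains host nucleotide and is mostly dimeric, which is a problem when an experiment must begin with empty monomers. Binding and assembly assays therefore call for high salt and no magnesium until gel filtration. Here the post-hydrolysis dimer is the intended product, so stripping would take apart the material you need.

1. Lyse at 4 °C in shared buffer with 30 mM imidazole, 1 mM PMSF and DNase I. Cold and PMSF limit proteolysis, while DNase reduces viscosity.
2. Load the cleared lysate onto Ni-NTA and wash with 30 mM imidazole to remove weakly bound contaminants. Keep the magnesium, since it generally stabilizes nucleotide binding.
3. Elute with 300 mM imidazole, which displaces the tag from the nickel.
4. Gel-filter in 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT. Collect the dimer peak, because aggregates and monomers make the sample less uniform.
5. Confirm a mass near 100 kDa by light scattering. Identify GDP by HPLC of a denatured aliquot, since mass does not reveal the nucleotide state.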